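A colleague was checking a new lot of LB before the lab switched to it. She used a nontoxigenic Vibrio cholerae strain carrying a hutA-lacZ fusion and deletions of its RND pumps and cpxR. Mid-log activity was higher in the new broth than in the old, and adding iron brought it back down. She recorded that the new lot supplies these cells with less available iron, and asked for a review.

Her reading is sound. High hutA misleads in efflux mutants when envelope stress activates CpxR, which induces the gene without any iron shortage. Iron rescue is then ambiguous, because iron also switches Cpx off. Her strain, however, has no cpxR, so that route cannot operate in either broth. A Fur-repressed reporter that rises in one medium and falls with added iron can be read in the ordinary way. She needs no further strains or reporters for this check, and can file the result with the two lot numbers.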